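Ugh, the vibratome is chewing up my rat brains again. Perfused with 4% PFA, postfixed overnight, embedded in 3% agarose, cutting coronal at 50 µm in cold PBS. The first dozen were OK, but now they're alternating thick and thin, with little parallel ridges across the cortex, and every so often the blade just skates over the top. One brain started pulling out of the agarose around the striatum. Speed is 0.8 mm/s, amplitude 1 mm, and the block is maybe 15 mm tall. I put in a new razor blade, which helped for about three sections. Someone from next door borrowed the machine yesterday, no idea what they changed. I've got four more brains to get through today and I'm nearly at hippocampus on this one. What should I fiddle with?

My best bet is that the block is flexing or something is loose. A 15 mm block can bend away from the blade, which skates on one pass and takes a thick slice on the next, and a brain separating from its agarose makes that worse. Your speed is also on the fast side.

With the machine stopped, nudge the block with forceps, then check the specimen plate, tray and blade holder for play and tighten them. If the block sways or the brain shifts, remount before you reach hippocampus. Trim from the caudal end, staying behind the hippocampus, to leave about 7 to 8 mm. Blot the base and superglue the tissue itself to a clean, dry plate, with agarose supporting the side opposite the blade. Drop to 0.2 to 0.3 mm/s and leave the amplitude at 1 mm.

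If everything is solid but it still skates, suspect the blade angle, especially after the loan. Ask your neighbor what they changed and restore your usual setting. On many machines that is around 15 to 20 degrees, but scales differ, so check the manual. Too shallow an angle makes the bevel rub over the tissue, while too steep an angle causes chatter. Seat a fresh blade evenly, and run the vertical vibration calibration if your model has one.

Test on plain agarose before risking more brain. If a short, well glued block still comes off ridged, the problem is the machine or blade mounting. If it cuts cleanly, look to the specimen.

For the other four, trim to the region you need, peel off the meninges, which catch on the blade, and blot well before embedding in 4% agarose, since a wet surface stops it gripping. To get through today, 70 to 80 µm is more forgiving if your experiment allows it. If the machine still chatters, the brains will keep in cold PBS with azide, or you can sink them in 30% sucrose and cut them frozen.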